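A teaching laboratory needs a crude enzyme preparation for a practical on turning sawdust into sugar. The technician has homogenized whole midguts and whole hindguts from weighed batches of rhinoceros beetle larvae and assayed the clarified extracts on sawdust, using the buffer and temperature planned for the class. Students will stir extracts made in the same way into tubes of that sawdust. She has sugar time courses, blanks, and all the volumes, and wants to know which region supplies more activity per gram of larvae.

Start with what contributes to the reading. A segment's extract contains activity L from its contents and activity W from its wall, so the assay reports T = L + W.

That sum can mislead when the question concerns wood inside a living insect. There, the midgut's peritrophic membrane keeps particles away from epithelial enzymes. The relevant quantity is then L, and contents must be separated from the wall before grinding.

Here the students will stir the extract directly into sawdust. No membrane stands between the extracted wall enzymes and the wood, so both terms count. The technician needs T, and her whole segments measure it.

The usual calculation follows from how the samples were made.

1. The sugar in an assay tube is the background plus whatever the enzymes released. Subtract the matching blanks and convert the signal to µmol with a sugar standard curve.

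2. Early in the reaction, product rises approximately linearly. Take the slope over that interval as r, in µmol per minute. Confirm that halving the amount of extract roughly halves r.

3. The tube received volume v from a total extract volume V. The complete extract therefore supplies r × V / v.

4. That extract came from larvae of combined mass M, giving a yield of A = r × (V / v) / M. If the hindgut was processed in pieces, add their yields.

5. Both regions came from the same animals, so calculate midgut A minus hindgut A within each batch. Examine the mean difference and its uncertainty across batches.

She should choose the region with consistently higher yield, or the easier one to dissect if they are close. Her assays already match the classroom substrate, buffer, and temperature, so the existing preparations answer the question without further dissection.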